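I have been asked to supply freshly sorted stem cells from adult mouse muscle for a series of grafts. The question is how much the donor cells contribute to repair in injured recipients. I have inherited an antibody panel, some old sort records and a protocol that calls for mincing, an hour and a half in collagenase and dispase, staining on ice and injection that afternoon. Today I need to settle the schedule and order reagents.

Skipping culture won't protect these cells. The digest itself switches on p38 and JNK, costing me survival and engraftment, and cooling afterwards is too late. I'll order SB202190 and SP600125 and use them together, at 10 µM and 2.5 µM respectively, through digestion, red cell lysis, staining, sorting and collection. Harvest buffer and washes get a tenth of that. I also need to cut the incubation. After 20 minutes at 37 °C, I'll move the freed cells into ice-cold buffer with both drugs at full strength, then give the remaining pieces just 20 minutes in fresh enzymes.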